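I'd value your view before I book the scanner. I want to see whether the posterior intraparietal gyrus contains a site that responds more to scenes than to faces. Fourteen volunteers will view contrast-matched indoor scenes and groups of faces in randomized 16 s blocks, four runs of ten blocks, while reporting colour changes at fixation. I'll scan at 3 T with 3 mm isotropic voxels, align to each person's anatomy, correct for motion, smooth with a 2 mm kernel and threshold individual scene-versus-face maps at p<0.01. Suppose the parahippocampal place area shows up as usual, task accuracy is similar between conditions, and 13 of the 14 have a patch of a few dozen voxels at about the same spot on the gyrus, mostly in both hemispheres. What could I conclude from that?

The obvious reading is that the posterior intraparietal gyrus contains a small site that responds more to scenes than to faces. The parahippocampal result would show that the contrast worked, and similar accuracy would argue against a large difference in attention between conditions.

What gives me pause is that the patch is small, and a 2 mm kernel on 3 mm voxels does little to suppress noise. At p<0.01, roughly one null voxel in a hundred passes, so every map will have stray specks. Could your patch be one of those? Chance would have to gather a few dozen voxels together, put them at about the same anatomical spot in 13 different people, and usually repeat that in the other hemisphere. Light smoothing actually makes large chance clusters less likely, because neighbouring voxels share less noise.

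What about a quirk of the scanner or session? It would have to rise and fall with the scene blocks, and your order is randomized, so drift has no consistent way to favour scenes. It would also have to follow one gyrus across differently shaped and positioned heads in separate sessions. Neither explanation is credible for the pattern you describe.

So the obvious reading holds. You could conclude that most people have a consistently located, usually bilateral site on this gyrus that responds more to these indoor scenes than to faces. I would book the scanner.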